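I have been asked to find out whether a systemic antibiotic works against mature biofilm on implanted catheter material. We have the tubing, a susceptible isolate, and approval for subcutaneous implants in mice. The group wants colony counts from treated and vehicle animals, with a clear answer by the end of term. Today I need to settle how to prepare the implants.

The usual first move would be to chop the tubing into little cylinders and implant them whole. They would grow good biofilm, but how would my drug get inside? There is no circulation through them, and tissue and immune cells will clog the bore. The sonicator would then release any protected bacteria into my sample, and I could call a working antibiotic inactive.

So I will cut 0.5 to 1 cm lengths and slice each along its axis before it meets the inoculum. At surgery, I will lay every piece with its exposed channel down on the underlying tissue, in both groups, and look for flips or overlaps before closing.

Dosing can begin once untreated counts level off. I will average log10 CFU within each mouse and subtract the treated group mean from the vehicle mean.

I cannot say how much opening will help, since support is sparse and some drugs may enter whole tubes adequately. A pilot with a reference antibiotic and both shapes should show whether it matters here.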